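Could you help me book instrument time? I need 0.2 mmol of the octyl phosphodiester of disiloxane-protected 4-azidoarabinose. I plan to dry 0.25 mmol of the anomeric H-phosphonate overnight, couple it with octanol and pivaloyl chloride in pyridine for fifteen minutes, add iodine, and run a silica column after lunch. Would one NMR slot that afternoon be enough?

Your timetable assumes that the liquid surrounding the reactants takes no part. Anything so concentrated can change an outcome through effects that would be trivial in small amounts. In membrane research, the saline used to balance osmotic pressure lets gold nanoparticles make lipid vesicles leak, which they scarcely do in low salt, although nobody is sure why.

In your case the chemistry is known. Pyridine is a nucleophile, and activated phosphorus at the anomeric position of so reactive a sugar is a good leaving group. Much of your material may become the N-glycosyl pyridinium salt, so your afternoon slot could simply reveal a shortfall.

Use 2,6-lutidine, whose methyl groups hinder that attack, and rebuild the schedule around it. Expect about 40% yield, so start with at least 0.5 mmol. Couple with 4–5 equivalents of octanol and 4.5 of pivaloyl chloride at room temperature, allowing about 22 hours. Book ³¹P NMR slots on the first afternoon and the next morning, and stop when coupling is complete. On day two, oxidise for an hour at 0 °C with 1.5 equivalents of iodine in 50:1 lutidine/water, and reserve a final slot for after the column.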